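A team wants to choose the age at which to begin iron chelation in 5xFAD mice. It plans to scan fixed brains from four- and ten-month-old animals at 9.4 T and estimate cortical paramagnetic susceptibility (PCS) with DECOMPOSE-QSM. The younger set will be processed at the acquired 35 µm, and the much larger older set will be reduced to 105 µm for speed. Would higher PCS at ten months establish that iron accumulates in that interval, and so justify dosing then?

It would not, as we can see by following how the number is made.

The scanner samples k-space, and the extent retained sets the voxel width. Unwrapping, background removal, inversion and decomposition then turn those voxels into PCS and a diamagnetic component, DCS. For a given pipeline, we can therefore write PCS as P(tissue, width). The planned difference splits into two terms:

P(old, 105) − P(young, 35) = [P(old, 105) − P(young, 105)] + [P(young, 105) − P(young, 35)].

The first bracket compares ages. The second involves no aging, yet in such cortex it is positive, since downsampling and reprocessing raises PCS while lowering |DCS|. The plan could thus suggest a dosing window without any gain in iron.

To isolate the second bracket, vary only the width. Crop the young brains' k-space to give 70 and 105 µm at a fixed field of view. Repeat all four stages, which averaging finished maps would skip, and compare identical regions without prominent vessels or artifacts.

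This also supplies the first bracket. Choose the dosing window from that matched difference, together with an iron assay, since PCS is not specific to iron.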